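Anyone sequencing bacteria from ethanol-preserved milk would assume that digesting away host DNA must destroy the damaged bacteria's DNA too. In fact enough can persist, for unknown reasons, and omitting digestion leaves rare organisms buried in host sequence. Generally, injury to a cell need not abolish the part being detected.

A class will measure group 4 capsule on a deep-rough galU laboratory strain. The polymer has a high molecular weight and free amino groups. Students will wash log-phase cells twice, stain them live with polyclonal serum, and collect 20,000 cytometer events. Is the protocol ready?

Notice that it spares the sample a treatment without testing it, a habit that underrates durable signals.

| Role | Milk | Capsule |
|---|---|---|
| Avoided step | Digestion | Fixation |
| Feared casualty | Bacterial DNA | Epitopes |
| Price of avoidance | Missed organisms | Underestimated capsule |

The protocol needs changing. It is a particular property of such cells that live staining can be weak and inconsistent, while formalin leaves polyclonal binding strong and probably tethers the polymer by its amino groups. Have students pellet once, gently, and fix before washing, using 0.5% formalin in PBS with overnight agitation at room temperature. They should then wash and stain, initially comparing live portions and including polymer-negative cells.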